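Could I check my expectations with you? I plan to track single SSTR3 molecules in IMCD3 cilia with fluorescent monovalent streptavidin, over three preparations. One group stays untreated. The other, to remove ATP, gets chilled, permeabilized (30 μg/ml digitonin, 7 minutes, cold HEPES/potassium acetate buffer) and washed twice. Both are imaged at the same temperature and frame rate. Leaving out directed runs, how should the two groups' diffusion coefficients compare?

Let's start with what sets the diffusion coefficient. Once we drop directed runs, we have thermal motion against membrane drag, plus transient binding. Thermal motion needs no ATP, so we ask what else the treatment changes.

Digitonin binds cholesterol, so it could alter the ciliary membrane as it opens the cell. To matter, it would have to reorganize that membrane enough to shift mobility beyond the considerable cilium-to-cilium scatter. A brief, cold exposure at 30 μg/ml is mild, though, and can perforate the plasma membrane while leaving the ciliary membrane sealed. We then wash the free detergent away, so a large shift is unlikely.

Chilling stiffens lipids and disassembles cytoplasmic microtubules, but lipid fluidity returns on rewarming and the axoneme is cold-stable. The potassium acetate buffer roughly mimics cytosol. The washes remove soluble proteins, but most of the drag comes from the much more viscous bilayer. Our streptavidin is monovalent, so it won't crosslink receptors in either group.

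So we should expect about the same diffusion coefficient in both groups, roughly a few tenths of a μm²/s. Removing ATP should abolish the directed runs and leave the diffusive motion largely unchanged.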